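This method is for osteogenic differentiation of human bone marrow stromal cells (MSCs) in monolayer. In these cultures, the customary 10 mM β-glycerophosphate gives an uneven phosphate dose: free phosphate drops sharply at every feed, then rebuilds. It also yields more mineral than a 3 mM supplement, but with a calcium-to-phosphate ratio below bone's 1.63.

β-Glycerophosphate supplies phosphate only as it is hydrolyzed, so each feed resets the level. Hydrolysis differs between donors and speeds up with differentiation. The low ratio comes with the high dose, probably through spontaneous precipitation, and falls to about 1 with 10 mM sodium phosphate. Osteoblast markers also shift with dose, probably in part as a direct response to dissolved phosphate.

Replace β-glycerophosphate with 3 mM sodium phosphate, which keeps the level fairly constant. Mix dibasic and monobasic sodium phosphate solutions to pH 7.4 and add this to DMEM containing 1 mM phosphate, for 4 mM total. One workable medium uses low-glucose DMEM with 10% fetal bovine serum, 20 mM HEPES, 100 nM dexamethasone and 50 µM ascorbate-2-phosphate, changed twice weekly for 28 days. When measuring RNA, include induced cultures without added phosphate.

Screen the mineral by its calcium-to-phosphate ratio, since stains are positive even when the ratio is low. One way is to fix cell layers for 30 minutes in 4% paraformaldehyde in Tris-buffered saline, wash twice in that saline, and extract in 1 M hydrochloric acid at 37 °C for 48 hours. Measure both ions colorimetrically. A molar ratio well below 1.63 flags probable precipitation, but includes non-mineral ions, so use X-ray diffraction to identify the phase.

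Results differ between labs, so check the method during your first run. Using at least two donors and cell-free wells, compare no added phosphate, 3 mM sodium phosphate, and 3 and 10 mM β-glycerophosphate, measuring medium phosphate around feeds and the ratio at day 28. Adjust the sodium phosphate dose if it gives no mineral, a low ratio or deposits without cells.

This guidance applies to marrow cells in DMEM with serum and dexamethasone. Monitor phosphate after changing serum batch, and repeat the comparison before committing to other cells, media or scaffolds.

β-Glycerophosphate remains reasonable when steady exposure is unimportant or your measurements show it is steady. At 3 mM its mineral is as bone-like as that from 3 mM sodium phosphate, and its swings are smaller than at 10 mM. Even 10 mM produces hydroxyapatite. Otherwise, use 3 mM sodium phosphate by default.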